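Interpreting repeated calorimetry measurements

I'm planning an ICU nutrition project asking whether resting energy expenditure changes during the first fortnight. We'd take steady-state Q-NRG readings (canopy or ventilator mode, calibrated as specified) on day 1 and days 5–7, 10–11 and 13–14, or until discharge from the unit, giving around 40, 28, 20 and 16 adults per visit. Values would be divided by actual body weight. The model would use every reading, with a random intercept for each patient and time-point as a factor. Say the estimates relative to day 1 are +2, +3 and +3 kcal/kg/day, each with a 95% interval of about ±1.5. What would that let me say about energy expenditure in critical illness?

If the apparent rise were wrong despite good calibration and steady readings, the first place to look would be who remained to be measured. Only 16 of 40 patients reach the last visit, and if long-stayers always had higher expenditure, raw means would climb without anyone changing. The random intercept largely protects against this, because the estimates draw mainly on changes within patients. As a rough illustration, if long-stayers ran 2 kcal/kg/day above the cohort mean and repeated readings correlated at 0.7, only about 0.5 would leak into the time effect. The model cannot, however, establish what happened after discharge or extend the trajectory to those who died.

Calibration is also blind to the denominator. If weight is updated at each visit, loss of fluid and tissue raises kcal/kg at constant expenditure. For an illustrative 80 kg patient using 1,760 kcal/day, or 22 kcal/kg/day, a rise of 2 would require losing nearly 7 kg by days 5–7, and a rise of 3 nearly 10 kg. Average losses that large are unlikely, particularly in the first week, when fluid balance is often still positive. A few kilograms could contribute later, which can be checked by refitting in kcal/day or with fixed admission weight.

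Finally, some patients will switch from ventilator to canopy measurement. If half switched, the offset between modes would need to be roughly 4–6 kcal/kg/day to explain the result, far beyond the likely error of valid readings. Higher expenditure from waking and breathing unaided would be a real change.

The results would support a rise in resting expenditure per kilogram among patients remaining in intensive care, of about 2 kcal/kg/day by days 5–7 and 3 in the second week, or roughly 10–15%. A day 1 reading would therefore tend to underestimate their later expenditure. The intervals do not distinguish a plateau from a continued slow rise, and the late estimates apply to prolonged stays.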